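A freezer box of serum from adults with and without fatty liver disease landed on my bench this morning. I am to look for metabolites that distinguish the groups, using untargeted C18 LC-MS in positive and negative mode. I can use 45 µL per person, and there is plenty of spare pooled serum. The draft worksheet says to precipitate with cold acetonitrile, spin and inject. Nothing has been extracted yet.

Straight acetonitrile may cost me signal, possibly because protein-bound metabolites leave with the pellet. I should bring the serum to 1% formic acid first: 5 µL of 10% aqueous acid into 45 µL, vortex, hold briefly on ice, then add 200 µL of cold acetonitrile. Less acid falls short, and acidifying the extract afterwards will not recover anything. I expect stronger signals in both polarities and better repeatability mainly in positive mode. The evidence is limited, so I will first compare five pool replicates each way, checking intensity, variation and my priority analytes.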